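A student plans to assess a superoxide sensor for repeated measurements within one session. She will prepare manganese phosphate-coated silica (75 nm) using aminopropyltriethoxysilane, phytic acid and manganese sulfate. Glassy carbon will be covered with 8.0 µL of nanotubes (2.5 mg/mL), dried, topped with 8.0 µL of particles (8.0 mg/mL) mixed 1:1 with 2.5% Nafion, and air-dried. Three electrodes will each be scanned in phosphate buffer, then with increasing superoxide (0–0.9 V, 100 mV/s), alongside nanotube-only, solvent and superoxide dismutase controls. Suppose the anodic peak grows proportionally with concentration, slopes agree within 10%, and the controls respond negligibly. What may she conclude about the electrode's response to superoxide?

Let's ask what else could make that peak grow. Superoxide quickly forms hydrogen peroxide in buffer, and a manganese film could oxidise that. But superoxide dismutase removes superoxide while still producing peroxide, so a peroxide signal would survive in that control. We see a negligible response, which makes peroxide a minor contributor at most. The nanotube-only and solvent controls likewise tie the signal to the particle coating and the added reagent.

Next we consider whether the film changes as we scan. Manganese can oxidise, rearrange or leach, and because concentrations rise in order, drift could resemble a dose response. However, it would have to supply much of the peak growth, track dose on three electrodes and be absent from the solvent and enzyme series. That is unlikely, although these runs don't directly test recovery after exposure.

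Finally, reaching the peak takes several seconds at 100 mV/s, during which some superoxide decays. This can substantially separate the added concentration from the concentration at the electrode. We should therefore keep the timing fixed and label the axis as nominal superoxide, but it doesn't undo the evidence for what causes the signal.

She may conclude that the coated electrode gives a superoxide-dependent anodic response, proportional to the amount added over the tested range and reproducible to about 10% between electrodes under her conditions. The slope is an operational calibration for that procedure. To extend the claim to repeated use through a session, she should return to buffer and a fresh mid-range standard at intervals and confirm that both readings hold.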